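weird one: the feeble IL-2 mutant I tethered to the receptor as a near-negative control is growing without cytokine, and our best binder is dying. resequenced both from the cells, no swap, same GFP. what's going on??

My bet is that the result is real, because soluble potency can rank tethered IL-2 variants backwards. Tethering puts IL-2 at such a high local concentration that a feeble mutant can signal plenty, while a very tight binder can signal so little that the cells starve. Equal GFP doesn't tell you how much fusion is on the membrane.

I'd consider these, in order:

1. The tight binder is depleting receptors. It may engage soon after synthesis, trapping receptors inside the cell or driving their internalization and degradation, though this mechanism is unproven. Expect low pSTAT5 from the outset, uninduced Socs2 and Cish, and low surface fusion. Soluble IL-2 may still rescue through native receptors unless partner chains are depleted too. Use a weaker variant, or try lower expression if partner chains are being lost.
2. That fusion is misfolded or can't reach its binding site. Expect low pSTAT5 but normal growth in soluble IL-2, provided the cells have their own complete receptor. Try a longer or different linker, or a more stable variant.
3. It is signalling too hard. Sustained IL-2 signalling can cause arrest or apoptosis, especially in activated T cells. Expect high pSTAT5, early loss of the brightest GFP cells, and death even with added IL-2. Rescue by a low dose of JAK inhibitor would support this, and a weaker promoter should help. An early peak that fades, with Socs2 and Cish induced, suggests feedback shutdown instead.

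To separate them quickly, take freshly transduced cells, wash out cytokine, rest them for four to six hours, and stain for pSTAT5 and surface versus total fusion, plus the partner chains. Do this around 15 to 18 hours after transduction and again on day three, alongside starved and IL-2-fed controls, saving RNA for Socs2 and Cish. In parallel, count viable cells over four days with no cytokine, about 100 IU/mL IL-2, or a tofacitinib titration from roughly 10 nM to 1 µM.

The fresh transduction also checks your weak mutant. Prompt growth in independent pools points to the construct, whereas growth after a long lag suggests you selected a cytokine-independent escapee. Add receptor without ligand and untransduced cells as your new negatives.

If it repeats, treat the feeble mutant as a lead. Weaker isn't always better, so test a few intermediate affinities, each with several linkers, and choose on sustained growth without cytokine. Freeze both lines now, and move the best binder to an inducible promoter if it dies too quickly to measure.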